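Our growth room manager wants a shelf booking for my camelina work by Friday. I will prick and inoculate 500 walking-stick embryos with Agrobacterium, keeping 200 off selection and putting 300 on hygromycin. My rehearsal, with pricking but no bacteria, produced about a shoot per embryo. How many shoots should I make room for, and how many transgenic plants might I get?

Most people would discount the rehearsal for infection damage, but that assumes inoculation can only hurt. In pricked camelina embryos it can increase shoot numbers two- to threefold, although it has no evident effect on unpricked ones.

Provisionally book space for 200 × 3 = 600 unselected shoots. The stimulation is not well established and may depend on genotype, so pilot the full procedure. Prick each hypocotyl three to five times, then immediately immerse in Agrobacterium at OD600 0.3–0.6 with 150 µM acetosyringone. Apply a 450 mbar vacuum for three minutes, release slowly, wait twelve minutes, and blot. Co-cultivate for 48 hours in darkness at 21°C, then culture with 150 mg/L Timentin and no hygromycin.

Run untreated, pricked-only, inoculated-only, and pricked mock controls alongside, with three dishes of 20 per group. Revise the booking to 200 times the combined treatment's shoots per starting embryo.

Do not carry the boost over to hygromycin. For those 300 embryos, plan on roughly 40 to 50 PCR-positive plants, and screen every regenerant because most will be negative.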